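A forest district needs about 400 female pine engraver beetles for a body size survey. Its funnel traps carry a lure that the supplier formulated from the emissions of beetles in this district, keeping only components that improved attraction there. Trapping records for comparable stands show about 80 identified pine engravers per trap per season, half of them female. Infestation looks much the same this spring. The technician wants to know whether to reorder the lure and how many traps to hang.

A hasty calculation, 400/80 = 5 traps, would deliver only half the females required. The right number follows from how a catch accumulates.

1. Expected catch is roughly N × a, where N is the number of beetles passing a trap during the season and a is the fraction captured. The stand largely sets N, while the lure strongly affects a.

2. Pheromones vary geographically, so a can be low when a recipe comes from another population. In New Brunswick spruce beetles, for example, the locally matched blend of MCOL, seudenol and spruce terpenes, without frontalin, can catch several times as many as the frontalin-based Atlantic lure. Where the match is unknown, one builds blends from local emissions and tests leaving out the classic ingredient.

3. This district's lure was built from its own beetles, and each component was chosen for its effect on them. That source of lost catch is absent. Reorder the same product, with no new blend comparison.

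4. With the same lure and similar infestation, both a and N should be near their recorded levels. Expected females per trap are therefore 80 × 0.5 = 40.

5. Catches add across traps that are far enough apart to compete little, which gives traps = target / females per trap = 400/40 = 10.

6. Ten traps meet the target only on average. Hang a few spares to cover spilled cups or a weak flight, and keep the spacing and stand type on which the records were based.

7. Identify and sex the specimens before measuring them, since related beetles can enter the same traps. Keep a running total of females, and add traps if it falls behind.

The order is the usual lure for about a dozen traps, with enough replacements to last the season.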